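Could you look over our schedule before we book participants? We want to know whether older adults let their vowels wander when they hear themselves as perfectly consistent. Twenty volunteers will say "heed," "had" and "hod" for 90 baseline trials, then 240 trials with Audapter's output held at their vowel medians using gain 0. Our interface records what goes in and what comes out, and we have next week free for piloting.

Spend that week measuring what reaches their ears. Estimation and filter errors may preserve around half the natural deviation, though your rig could differ.

Pilot gains 0 and 1. Track input and output independently offline at 40–60% of each vowel. Convert both formants to cents from baseline medians, 1200 × log2(F / median), and combine them as sqrt(c1² + c2²). Divide each person's mean output distance by mean input distance, expecting about 1 at gain 1.

Interpret any wandering against that ratio, and drop "perfectly consistent" unless the recordings support it.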